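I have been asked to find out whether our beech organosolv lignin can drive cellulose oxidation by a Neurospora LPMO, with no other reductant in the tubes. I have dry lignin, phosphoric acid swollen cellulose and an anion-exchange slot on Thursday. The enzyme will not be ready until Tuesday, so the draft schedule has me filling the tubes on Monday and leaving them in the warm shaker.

Monday's head start could cost me signal. Soluble phenolics appear to carry lignin's electrons, so soaking sounds helpful, yet a warm day with cellulose can lower the oxidized sugar yield even with nothing removed. The reason is unresolved. I could end up dismissing a useful lignin.

I will only weigh the powder on Monday and keep it dry. I won't rinse it, since soaked, washed lignin supports very little activity. Once the enzyme is ready, I will combine everything in one session: 10 mg/mL lignin, 2% w/v cellulose, pH 5 buffer and 25 mg enzyme per gram of cellulose. Liquid and solids will shake together for 24 hours at 50 °C, if this enzyme tolerates that. If purification slips, the whole assembly moves.

I need no-enzyme and no-donor blanks, plus a 1 mM ascorbate reference, which should give more product.

The timing evidence is thin and labs disagree, so I should check before allowing any hold. That means replicate held and fresh tubes with equal time after enzyme addition. I will accept the hold only if the blank-corrected oxidized peak area, held divided by fresh, is near or above one.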